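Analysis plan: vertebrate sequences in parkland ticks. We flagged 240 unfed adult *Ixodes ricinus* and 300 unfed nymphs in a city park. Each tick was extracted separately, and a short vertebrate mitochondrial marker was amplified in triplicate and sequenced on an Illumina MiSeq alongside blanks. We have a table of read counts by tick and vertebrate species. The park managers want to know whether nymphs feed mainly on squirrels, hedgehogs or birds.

The natural first move is to take each adult's most abundant sequence as its nymphal host and discard the rest. We will not do this, because larval host DNA can survive both molts. It may be detected about as often as nymphal host DNA, sometimes alone, and read counts cannot date a meal.

We will label every adult detection "larval or nymphal meal, stage unresolved." Two hosts in one adult will both be kept if blanks are clean and read misassignment is excluded. Larval hosts will be estimated from the nymphs, which have fed only once.

For each stage, a host's share will be its detections divided by all host detections, counting each host once per tick. We will approximate its nymphal share as (A − fL)/(1 − f), where A is its adult share, L its share in questing nymphs, and f the larval fraction of adult detections. Assuming comparable cohorts and detectability, we will keep only conclusions that hold for every f giving no negative shares.

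Evidence for this persistence is limited and differs between laboratories, so we will check our pipeline on adults reared on different known blood at each stage.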